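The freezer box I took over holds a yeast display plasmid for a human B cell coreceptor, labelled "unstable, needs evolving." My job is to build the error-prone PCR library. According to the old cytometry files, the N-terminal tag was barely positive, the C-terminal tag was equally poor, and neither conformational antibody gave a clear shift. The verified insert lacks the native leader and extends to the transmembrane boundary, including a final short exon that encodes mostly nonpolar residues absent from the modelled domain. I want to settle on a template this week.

The dim N-terminal tag is the clue, especially alongside that nonpolar final exon. Simple truncation should spare this tag, so little of the fusion seems to be reaching the surface at all. A hydrophobic stretch beside the membrane can cause this and wipe out most conformational staining, probably by promoting aggregation. The label on the box may blame the fold for a badly placed boundary.

Before any mutagenesis, I will delete that exon's residues, provided they contribute no structural cysteine or epitope we need. The old and new plasmids will go through three separate inductions with all four stains, and I will normalize every geometric mean to the shortened clone. If the old plasmid falls well short on both tags and both antibodies, the shortened clone becomes my template. I know of this behaviour in only one protein, so I need to see it here.

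Good binding after the deletion could make the library unnecessary. If only the tags recover, I will introduce about three nucleotide changes per trimmed gene and select for conformational binding relative to display.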